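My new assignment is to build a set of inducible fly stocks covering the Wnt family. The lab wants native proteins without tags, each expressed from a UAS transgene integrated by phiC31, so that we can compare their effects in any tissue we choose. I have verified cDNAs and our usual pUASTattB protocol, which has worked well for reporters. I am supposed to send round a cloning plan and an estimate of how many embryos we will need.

A rushed plan would budget only for embryos, then blame any missing lines on bad injections. Yet untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 in our usual vector can kill larvae or pupae with no Gal4 at all. Basal hsp70 transcription is the likely explanation. I could repeat the injections, lower the DNA concentration and move to 18°C, and still have no stocks.

So my first decision is the backbone. I'll specify an attB UAS vector with a gypsy insulator on each side of the cassette. Wnt5 and WntD can be recovered without insulators, but they go into the same vector and landing site, since insulation can alter induced expression.

Support for this remedy is narrow, and some labs do get working Wg lines from plain pUASTattB. I need my own counts. I'll begin with 200 to 300 embryos each, include GFP, and tally larvae, pupae, fertile adults and founders. If GFP also hatches badly, I'll suspect the injections. If only a Wnt batch dies later, I'll redesign it before injecting any more.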